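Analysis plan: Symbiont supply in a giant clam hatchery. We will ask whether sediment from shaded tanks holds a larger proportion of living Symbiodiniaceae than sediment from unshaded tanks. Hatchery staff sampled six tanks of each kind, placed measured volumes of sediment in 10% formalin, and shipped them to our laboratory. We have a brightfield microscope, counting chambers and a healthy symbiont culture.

Each jar began as a mixture of living and dead symbionts, which formalin then preserved together. Both kinds can retain their shape, so intactness would probably overstate viability. However, cells fixed alive are reported to go on excluding trypan blue during a short exposure. We will therefore score the shipped material by dye uptake.

Because this behavior has little published validation, we will first fix healthy culture, heat-killed culture and known blends, matching sample storage time where possible. Healthy cells must stay brown, killed cells must stain, and blends must return their proportions. Intactness will become the outcome only if the controls do not separate.

Samples and controls will be homogenized for five seconds with fumes contained, sieved at 120 and 20 µm, and stained for five minutes at a final dye concentration of 0.16%. Eight chamber counts per tank will give one live fraction, calculated as golden-brown symbionts divided by golden-brown plus blue symbionts. Tanks will be the replicates, and those without symbionts will have no defined fraction. We will make no claim about capacity to divide.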